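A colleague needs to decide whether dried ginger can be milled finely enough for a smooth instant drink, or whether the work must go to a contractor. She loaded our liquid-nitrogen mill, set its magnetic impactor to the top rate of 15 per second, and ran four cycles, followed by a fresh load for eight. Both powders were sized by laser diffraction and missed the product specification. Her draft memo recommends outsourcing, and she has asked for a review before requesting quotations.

The memo assumes that these powders are the finest our mill can make, but both were ground at one rate. With a magnetic impactor, size can fall and then rise as the rate increases. The top setting may give about twice the diameter of a middle setting, and doubling the cycles need not close that gap. She should locate the best rate before committing any money.

1. Load the vials as they would be loaded in production. Program 5 minutes of precooling and four 3-minute cycles separated by 1 minute of cooling.
2. Run fresh ginger at 10 per second, then at 8, 12 and 15. This is the step most likely to change the recommendation. Keep the spacing close, since being two units off can enlarge particles by half or more.
3. Rank the powders by the surface-weighted mean, D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. Inspect D90, the 90th-percentile diameter, as well, because coarse particles make a drink gritty.
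4. At the winning rate, try four cycles of 1, 2, 3, 4 and 5 minutes each. Adopt the shortest program beyond which size stops improving. Very long milling can make powder coarser.
5. Mill independent loads at that rate and its neighbors to confirm the ranking, then compare the confirmed size with the specification.

If a roasted product is acceptable, she could also try 15 minutes at 180 °C before milling, which may roughly halve the size. A few minutes more can scorch root and undo part of the benefit. Roasting alters color, solubility and composition, so the drink would need reassessing.

These starting values rest on limited evidence from one root in one mill, and any change of material, load or vial calls for another rate comparison. Outsourcing is justified if the tuned program still misses the specification.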